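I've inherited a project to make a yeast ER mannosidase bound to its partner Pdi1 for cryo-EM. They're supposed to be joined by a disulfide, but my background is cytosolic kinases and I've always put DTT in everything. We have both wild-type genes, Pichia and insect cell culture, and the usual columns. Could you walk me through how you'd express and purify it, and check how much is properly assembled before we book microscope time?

I'd coexpress the mannosidase, presumably Htm1/Mnl1, with Pdi1 in insect cells and purify the complex from the cells. The wild-type pair forms its disulfide linkage in the ER, and Htm1 behaves poorly alone. Leave DTT, TCEP and mercaptoethanol out of every purification buffer.

Put both genes in one baculovirus, each with a signal peptide. Keep Pdi1's ER retention signal and tag only Htm1, with C-terminal FLAG or Twin-Strep, so excess Pdi1 washes away. Test 50 mL cultures at 27°C, harvesting at 48 and 72 hours, then scale to 2 to 4 liters. Coexpression in Pichia is the fallback if soluble yield is poor.

Lyse cold in 25 mM HEPES at pH 7, 150 mM NaCl, 2 mM calcium chloride and 1% DDM to open the ER. Use EDTA-free protease inhibitors, since the enzyme needs calcium. Clarify, bind to affinity resin, wash out the detergent, elute with peptide or biotin, and run a Superdex 200. If it aggregates, keep about 0.02% DDM.

To check linkage, treat an aliquot of each fraction with 20 mM fresh NEM, which caps accessible thiols and limits shuffling, and include NEM in the nonreducing SDS buffer. Run it beside a sample given 100 mM DTT, several lanes apart. Expect a band around 150 kDa or above that splits into roughly 90 and 60 kDa partners, plus glycans. Estimate the linked fraction from how much free Htm1 is present before versus after reduction. Check your loading dye, as many already contain reductant.

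That estimate is a lower bound. The second cysteine of a Pdi1 active site may be buried, escape even prolonged NEM treatment, and break the linkage as SDS unfolds it. If a 1:1 complex runs mostly as monomers, check by changing that cysteine to alanine in each site separately. Much more linked complex at the wild-type band position suggests this loss, though mutants can also stabilize transient bonds.

Measure assembly by confirming a 1:1 complex on the reducing gel and by mass photometry or SEC-MALS, and use mass spectrometry to verify that the partner is yeast Pdi1 rather than host PDI. Keep the main prep free of NEM if you want activity assays. I'd book once roughly 80 to 90% is assembled in solution and negative stain shows uniform particles, even if the linked band is weak, then screen fresh peak fractions at 0.5 to 2 mg/mL.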